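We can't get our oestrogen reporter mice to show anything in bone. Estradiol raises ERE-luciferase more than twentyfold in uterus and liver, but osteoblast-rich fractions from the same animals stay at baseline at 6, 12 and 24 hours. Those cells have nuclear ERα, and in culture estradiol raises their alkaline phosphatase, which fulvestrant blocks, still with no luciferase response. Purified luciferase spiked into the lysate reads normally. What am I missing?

My best bet is that oestrogen is working through a route your reporter cannot see. ERE-luciferase needs ERα to bind an ERE, but ERα also acts through other transcription factors, such as AP-1, Sp1 and Runx2, and through kinase signalling. Fulvestrant can block these too, so your alkaline phosphatase result needn't involve an ERE.

The next possibility is that the transgene is silenced in osteoblasts, which depends on its integration site. Less likely, the cells have enough ERα to stain but too little to drive the reporter.

To separate these, transfect your cultures with an ERE reporter using a different enzyme, such as NanoLuc, with and without extra ERα. After 48 hours in phenol red-free medium with charcoal-stripped serum, give vehicle, 10 nM estradiol, or estradiol plus 1 µM fulvestrant for 24 hours. Include MCF-7 cells as a positive control.

If the plasmid responds by itself, suspect the transgene and use another line for bone. If it needs extra ERα, receptor levels are limiting ERE activity. If neither responds despite good transfection, ERE-independent signalling is likely, and an AP-1 reporter and phospho-ERK at 5 to 30 minutes are sensible next steps.

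Meanwhile, use alkaline phosphatase as your culture readout, and try Alpl qPCR in the mice. Snap-freeze flushed bone for this, since lengthy collagenase digestion alters transcription.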